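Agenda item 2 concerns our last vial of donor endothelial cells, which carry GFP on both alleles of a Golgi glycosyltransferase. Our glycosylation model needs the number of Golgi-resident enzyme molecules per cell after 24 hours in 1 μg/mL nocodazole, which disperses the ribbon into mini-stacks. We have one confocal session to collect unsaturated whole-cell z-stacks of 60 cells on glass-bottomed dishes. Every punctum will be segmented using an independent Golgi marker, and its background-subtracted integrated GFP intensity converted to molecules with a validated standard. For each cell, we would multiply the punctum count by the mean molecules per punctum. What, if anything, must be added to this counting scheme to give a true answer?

With only one vial, I want to know whether this multiplication loses anything. A cell's punctum count times its arithmetic mean molecules per punctum is simply the sum over its puncta. Since every punctum is measured, a skewed size distribution introduces no bias. Two mini-stacks too close to resolve become one object with the combined intensity, so the count falls, the mean rises and the product holds. That would matter if I wanted molecules per mini-stack, but I want the cell total.

Could I be missing enzyme? Both alleles are tagged, so there is no untagged share to scale up for. Segmentation uses an independent marker, so mini-stacks with little GFP are not selected against. Whole-cell stacks cover the peripheral puncta, and unsaturated images preserve the bright ones. Some enzyme will be in the endoplasmic reticulum, perhaps more after nocodazole, but the model asks for Golgi residents, and adding that pool would answer a different question.

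The conversion from light to molecules is the next candidate. The standard is validated, so I have no grounds to add another brightness factor. Endothelial cells on glass are thin, which keeps depth-dependent losses small, and local background is already subtracted. Golgi acidity is mild enough that I see no reason to reopen the calibration on that account.

Then there is the long treatment. Twenty-four hours could change enzyme abundance and arrest cycling cells in mitosis. But that exposure is the condition being modelled, so I should not correct back towards untreated cells, and rounded mitotic cells are readily distinguished from the spread cells with mini-stacks that this measurement concerns. Sixty cells should give a useful mean, with a standard error of about 5% if they vary by 40%.

I am confident that nothing needs adding. Run the session as planned. Each cell's punctum count multiplied by its own mean molecules per punctum gives its Golgi-resident total, even where neighbouring mini-stacks merge in the image.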